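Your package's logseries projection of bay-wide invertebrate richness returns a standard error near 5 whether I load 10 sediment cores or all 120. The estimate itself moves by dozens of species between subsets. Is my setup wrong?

Your setup is probably fine, and I'd distrust that standard error. I can't see the code, but it's probably Fisher's variance for a species count, evaluated at the bay-wide abundance. That levels off near 0.69 times alpha, however few cores you load.

To check, take the square root of 0.69 times your fitted alpha. An alpha around 36 gives 5, and a match strongly suggests that explanation.

If so, recompute it as Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). Here s is observed richness, U is projected minus observed richness, x = n/(n + α) for n animals counted, and X is the same ratio for the whole bay. This covers unseen species and fitting error, but not patchiness.

Then run a few hundred random subsets each of 10, 30 and 60 cores:

- If the scatter shrinks around a steady mean, you're seeing ordinary sampling variation that the reported error misses.
- If the mean climbs with core number, patchiness or a poor logseries fit is biasing the projection. Check that your cores represent the bay's sediment types and depths.
- If the fitted sample size never changes, or alpha bears no relation to your counts, check the input. It needs raw counts, rather than densities per square metre.

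For reporting, use all 120 cores and jackknife the whole calculation, including total abundance. Drop one station at a time if cores share stations. Give the larger of the jackknife and recomputed errors, noting that both assume the logseries holds bay-wide. Don't use the subset scatter as your final error, since the subsets overlap.

If the estimate is still climbing near 120 cores, report observed richness and Chao2 as a lower bound instead.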